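A few days of shaking in medium with a little solvent can leave plant stem pieces producing shoots with twice their chromosomes, possibly from stress. No division-blocking drug is required. Anyone testing such a drug must shake and screen drug-free pieces too, or overrate it.

My other reading was on yeast with faulty sphingolipid synthesis, where α-synuclein forms spots while soluble controls stay diffuse. An innocuous fluorescent protein also forms spots once anchored to membranes, since the cells handle such cargo badly. Each time, delivery or placement produces something that gets ascribed to identity.

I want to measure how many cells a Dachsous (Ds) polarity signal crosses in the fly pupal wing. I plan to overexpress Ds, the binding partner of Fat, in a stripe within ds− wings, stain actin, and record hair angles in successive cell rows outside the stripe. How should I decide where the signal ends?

Here too I'm loading material into one place, which may disturb its surroundings regardless of its message. Non-expressing wings would be my unshaken stems or soluble protein, and could make the range look too long.

In larvae, cells two away from a Ds source shift even without Fat, when signalling is impossible. With the cause unknown, I can only suspect this in wings. I can't even assume that adjacent ds− cells respond, since in the adult abdomen they don't.

The check is to drive the identical stripe in ft− wings. As that changes the tissue itself, each mutant gets its own driver-only baseline. I'll score blind, starting with five animals per genotype, and calculate each mutant's change at each distance. Assuming similar nonspecific effects in both, I'll put the boundary at the last consecutive row whose ds− shift exceeds the ft− shift.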